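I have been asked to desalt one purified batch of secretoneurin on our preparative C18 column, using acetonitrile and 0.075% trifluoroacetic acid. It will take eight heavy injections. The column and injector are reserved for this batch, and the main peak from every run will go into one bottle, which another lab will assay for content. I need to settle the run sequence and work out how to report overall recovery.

An acidic peptide can turn up in the injection after its own. That is reported for at least one, with 33 residues and a pI around 4, on C18 with this mobile phase, particularly at high concentration with little or no protamine. Taking the gradient to 98% acetonitrile reportedly doesn't stop it. My peptide fits that description, and my loads are heavy.

What harm would it do, though? The error comes from crediting one sample's peptide to another. If I were comparing samples, I would put blanks after the strong ones and, if peptide appeared, consider 75 µg/mL protamine in all standards and samples.

Here, all eight injections are the same material going into the same bottle. Anything from run three that elutes with the main peak in run four ends up where it belongs. I won't calculate content from these peak areas, and no other batch shares the hardware. Blanks between runs would protect no measurement, and protamine would be a contaminant deliberately added to a purified product.

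So my steps are the ordinary ones:

1. I will dissolve the batch, record its volume and keep a small aliquot of the feed.
2. I will equilibrate the column and check that the baseline is steady.
3. I will load the first portion, let the salts wash through and elute with our usual gradient.
4. I will collect the main peak, re-equilibrate and repeat for the other seven portions.
5. I will mix the pool thoroughly, measure its volume and send an aliquot for assay alongside the feed.
6. I will calculate percent recovery as 100 × (pool concentration × pool volume) / (feed concentration × volume loaded).
7. I will give the system its normal end-of-batch cleaning.

I am booking the eight runs back to back, with the usual gradient and nothing added.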